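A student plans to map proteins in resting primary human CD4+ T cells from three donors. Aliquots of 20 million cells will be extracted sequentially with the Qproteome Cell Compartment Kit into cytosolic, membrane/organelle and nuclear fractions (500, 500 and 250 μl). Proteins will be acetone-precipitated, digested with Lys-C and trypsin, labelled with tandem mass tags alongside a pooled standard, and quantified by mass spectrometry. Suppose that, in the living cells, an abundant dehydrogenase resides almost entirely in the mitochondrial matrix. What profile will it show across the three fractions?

I start with what sequential extraction assumes. Kits like this are built around cultured cell lines with plentiful cytoplasm. The first buffer must open the plasma membrane while sparing organelles, and the second must dissolve organelle membranes while leaving nuclei to pellet. Resting T cells are small, with a thin rim of cytoplasm around a large nucleus, so I need to check whether that changes either step.

Could the detergent-to-cell ratio be wrong? Twenty million cells sounds like a heavy load, but a resting lymphocyte has roughly a tenth of the volume of a typical cultured epithelial cell. The material is therefore comparable to a few million of those, and the buffers should not be overwhelmed. Nor do I expect the first buffer to empty the mitochondria. Selective permeabilization depends mainly on membrane composition, and T cells have the usual cholesterol-rich plasma membrane and cholesterol-poor inner mitochondrial membrane. A matrix enzyme sits behind two membranes, and most mitochondria would have to rupture to make it look cytosolic.

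Could mitochondria instead follow that large nucleus? They lie close to it, but the second extraction dissolves their membranes wherever they are, releasing soluble matrix proteins. Some enzyme will stay in residual liquid or incompletely extracted cells, especially if it belongs to a large complex, but extraction would have to fail grossly for that to become the main signal. Precipitation and digestion should treat the same protein broadly alike across fractions, while co-isolation of tagged peptides will somewhat flatten the contrast.

I expect a clear peak in the membrane/organelle fraction, with low cytosolic signal and a small nuclear signal, consistently across the three donors. That profile indicates an organellar protein without implying that it is membrane-bound. If equal peptide amounts are labelled, the ratios describe enrichment, and would need weighting by each fraction's total protein yield to give percentages of the cellular pool.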